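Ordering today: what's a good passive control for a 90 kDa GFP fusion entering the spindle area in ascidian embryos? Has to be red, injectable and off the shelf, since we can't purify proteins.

I'd order nonreactive rhodamine-labeled polyethylene glycol (PEG), plus neutral 40 kDa Texas Red dextran from Thermo Fisher. Try PEG first: in C. elegans embryos, dextran concentrates in the spindle region and can mask real enrichment, whereas PEG doesn't. Ascidians may differ, so test both.

Both polymers behave larger than globular proteins of the same mass. Start with 20 to 40 kDa for PEG. The dextran's hydrodynamic radius of roughly 4 to 5 nm is a reasonable match for your fusion. Avoid the lysine-fixable and amino versions, whose charged groups can encourage binding.

Choose 70 kDa dextran instead if your protein is elongated or oligomeric, or if you're timing entry at nuclear envelope breakdown, since some 40 kDa dextran can leak into intact nuclei. Neutral tetramethylrhodamine dextran is a good substitute if Texas Red is out of stock.

Make 10 mg/ml stocks in injection buffer and freeze aliquots in the dark. Start with about 2 mg/ml in the needle, spin for ten minutes at top speed to prevent clogs, and inject about 1% of the egg volume. Allow 30 minutes for it to spread.

Check each tracer alone in your first embryos. Some spindle brightening is expected simply because yolk is excluded there, so compare it with free GFP in a separate batch, using mRNA or purchased protein. If their spindle-to-cytoplasm ratios agree, you have a usable baseline. If both tracers read higher, switch to commercial recombinant mCherry, which controls for accessible volume but is too small to match entry kinetics.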